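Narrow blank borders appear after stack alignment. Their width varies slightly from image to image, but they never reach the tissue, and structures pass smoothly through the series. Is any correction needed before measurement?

No correction is needed. Alignment shifts and rotates each image by a slightly different amount, and the software fills the uncovered edges with blank pixels. With the tissue untouched and structures running smoothly through the series, you can go ahead and measure.

Just keep the borders out of any automatic threshold calculation, mean intensity or reference area. One region of interest that clears the widest border will do this for the whole stack.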